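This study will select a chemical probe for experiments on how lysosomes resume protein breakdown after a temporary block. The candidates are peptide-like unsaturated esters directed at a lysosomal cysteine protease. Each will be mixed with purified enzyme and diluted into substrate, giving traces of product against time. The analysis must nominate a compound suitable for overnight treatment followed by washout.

Recovery after dilution can depend on contact time long after inhibition looks complete. Some esters of this class suppress cathepsin L within 30 minutes, yet the recovery available at 1 hour has nearly vanished by 12. We will check for this in our protease, since it would undermine an overnight washout design.

Provided enzyme and candidates tolerate the wait, we will begin with preincubations of 1 and 12 hours, each followed by 100-fold dilution. Recovery will be the final steady rate divided by that of vehicle-treated enzyme held equally long, correcting for spontaneous activity loss. Both times will include reversible and irreversible standards.

We will interpret a decline as more likely reflecting slow conversion to a permanent adduct than tightening of a complex that can still dissociate, although either would produce it. To try to separate them, we will submit the 12-hour sample to prolonged dialysis and mass spectrometry, assigning irreversibility only where both inactivity and adduct persist.

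Only candidates with substantial, undiminished recovery at 12 hours will advance to washout testing in cells.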